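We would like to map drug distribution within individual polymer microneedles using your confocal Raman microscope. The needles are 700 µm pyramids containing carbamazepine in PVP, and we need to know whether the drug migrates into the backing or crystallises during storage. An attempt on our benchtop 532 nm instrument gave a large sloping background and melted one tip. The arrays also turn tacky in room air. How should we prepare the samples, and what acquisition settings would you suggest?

I would start at 785 nm and low power, with the arrays sealed in a dry cell. The slope is most likely fluorescence, which the longer wavelength should reduce. The tackiness is water uptake, which makes PVP soften more readily under the laser and can itself trigger crystallisation.

Bring the arrays in sealed foil with desiccant and open them at room temperature under dry nitrogen. Cut off a row, lay it sideways and seal it beneath a quartz coverslip with a spacer. Split some needles lengthwise through the backing with a fresh blade, since refraction distorts deep optical sections. Avoid resin and wet polishing, and keep some needles intact to check for cutting artefacts. Include fresh and stored arrays, a blank, an amorphous drug dispersion, and crystalline carbamazepine, ideally form III and the dihydrate.

Try a 50× long working distance objective, 2 to 5 mW at the sample, and two or three accumulations of 2 seconds, covering about 200 to 1800 cm⁻¹ at 4 cm⁻¹ resolution or better. On a spare tip, raise the power gradually while repeating spectra, then work at no more than half the level that causes any change. Run a line from the tip into the backing in 10 µm steps, map at 10 to 20 µm, and revisit hotspots at 1 to 2 µm. Allow a few hours per needle, and examine at least three per condition.

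For migration, fit your reference spectra or ratio the carbamazepine band near 1565 cm⁻¹ to the PVP band near 935 cm⁻¹. The fresh arrays matter here because drug can enter the backing during casting. Crystallisation gives sharper, shifted bands, with lattice peaks below 200 cm⁻¹ being especially useful if the filters allow.

If fluorescence persists, try 30 to 60 seconds of low-power photobleaching, or a 1064 nm instrument at poorer spatial resolution. Powder X-ray diffraction on pooled needles can confirm crystallinity, though it may miss traces.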